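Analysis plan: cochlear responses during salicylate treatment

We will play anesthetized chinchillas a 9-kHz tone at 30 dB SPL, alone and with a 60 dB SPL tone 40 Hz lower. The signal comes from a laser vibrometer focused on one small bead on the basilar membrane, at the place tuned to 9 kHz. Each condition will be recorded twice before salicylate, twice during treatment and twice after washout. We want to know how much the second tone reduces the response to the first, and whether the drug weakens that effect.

Closely spaced tones need special care when the sensor sums activity along the cochlea, as a round-window electrode does. The second tone then acts on hair cells near the first tone's traveling-wave peak, where phase changes rapidly with position. Their currents largely cancel at the electrode, so even strong local suppression changes the recording very little.

Our vibrometer follows one bead. It does not sum contributions from places with opposing phases, so local suppression appears directly in the measured motion. We will keep the closely spaced tones and use the standard analysis.

1. We will interleave one-tone and two-tone presentations so that drift affects both equally, and reject sweeps with optical dropouts.

2. We will average the remaining sweeps and take a 100-ms steady-state window. This holds whole numbers of cycles of both tones and places them in separate Fourier bins.

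3. We will extract velocity amplitude and phase at 9 kHz. Noise will be estimated from half the complex difference between repeats, and responses must exceed it by at least 6 dB. If only the two-tone response fails this test, suppression will be reported as a lower bound.

4. We will calculate suppression in decibels as 20 × log10(amplitude alone / amplitude with the second tone), and report the phase change alongside it.

5. For each animal, we will subtract baseline suppression from the values during treatment and after washout. We will report the mean changes with confidence intervals, counting each animal once.

6. We will also track the response to the single tone. Recovery after washout will help distinguish a drug effect from deterioration of the preparation.

A reversible fall in suppression will be read as a weakening of cochlear nonlinearity as seen at the bead.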